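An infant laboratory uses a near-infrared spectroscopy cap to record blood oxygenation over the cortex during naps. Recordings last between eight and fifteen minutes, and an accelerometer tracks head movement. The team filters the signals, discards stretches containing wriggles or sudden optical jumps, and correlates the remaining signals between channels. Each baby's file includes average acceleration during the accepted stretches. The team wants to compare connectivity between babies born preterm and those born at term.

**1. Why is average acceleration an incomplete test of quality?**

It excludes the worst wriggles and does not register time lost to optical jumps. A baby can appear still while contributing a short, unreliable record. Connectivity may therefore be unrelated to acceleration yet depend on how much was discarded.

**2. How can the team detect that dependence?**

Across babies, correlate each channel pair's connectivity with average acceleration, number of discarded samples and proportion retained. Shuffle each measure repeatedly, then calculate the area shared by the observed and shuffled correlation densities. Aim above 95% for all three. That convention comes from fMRI and is not established for optical recordings, so also inspect the plots, especially with few channels.

**3. What follows if any measure fails?**

Revisit artefact correction, and exclude corrupted recordings and extreme outliers. Judge loss by proportion, because counts penalise longer naps, treating values more than three interquartile ranges below the lower quartile as extreme. Repeat all checks, preferring better cleaning to numerous exclusions. Finalise these decisions before comparing birth groups, and report both sets of overlaps.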